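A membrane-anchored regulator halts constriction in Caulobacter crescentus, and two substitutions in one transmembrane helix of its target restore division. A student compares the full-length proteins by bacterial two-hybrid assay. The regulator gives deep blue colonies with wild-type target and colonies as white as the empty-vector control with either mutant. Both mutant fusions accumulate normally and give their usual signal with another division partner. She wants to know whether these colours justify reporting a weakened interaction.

Colour develops when interacting fusions reconstitute adenylate cyclase, so any sufficient contact can produce it. Overexpression or additional contacts might therefore preserve colour after native recruitment has failed. It follows that an unchanged signal would call for imaging the inhibitor and retesting its localizing segment.

Here, however, the signal fell to background, so no defect is being masked. White colonies imply either a defective fusion or reduced interaction, and normal abundance and partner binding argue against the first. She should confirm with independent transformants and report reduced interaction, without assigning an affinity.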